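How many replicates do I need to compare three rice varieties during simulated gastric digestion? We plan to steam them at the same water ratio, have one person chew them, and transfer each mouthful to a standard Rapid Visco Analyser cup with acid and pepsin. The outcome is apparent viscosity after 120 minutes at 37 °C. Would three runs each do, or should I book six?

Either number assumes that a run measures the whole sample, and yours may begin as a coherent wad surrounded by thin fluid. A wad can circle with a stirrer and barely mix, probably because a smooth wall offers nothing to break it against.

This happens with other chewed cereal foods, so it is worth suspecting in rice. If your stickiest variety stays whole longest, its reading could differ for reasons unrelated to the thickness of its digest. The direction of that error is unknown, and six runs could just repeat it six times.

Sort out the cup before booking. Leave the paddle as supplied and attach three vertical plastic strips, 1 × 1 × 50 mm, evenly around the wall. These baffles narrow the gap to about 1 mm. Pilot each variety at 120 rpm, looking for riding lumps or jams, then neutralise and wet-sieve the digest to check breakdown. Log every second without smoothing, since short spikes probably come from caught fragments and their disappearance indicates roughly how quickly each rice falls apart. If the pilots pass, fix those settings and begin with triplicates in random order.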